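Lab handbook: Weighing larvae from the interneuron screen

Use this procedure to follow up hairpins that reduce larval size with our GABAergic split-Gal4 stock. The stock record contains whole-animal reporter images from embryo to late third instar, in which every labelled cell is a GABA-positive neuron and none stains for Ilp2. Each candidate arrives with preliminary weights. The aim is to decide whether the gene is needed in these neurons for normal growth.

1. Match your stock to its record. Size phenotypes need extra mapping when a driver reaches the growth-regulating insulin-producing cells, as the common VGAT-Gal4 does, or other GABA-negative cells. Our stock labels neither, so proceed with ordinary crosses and omit Gal80 subtraction.
2. Set up knockdown, driver-only and hairpin-only crosses together, because insertions can affect size by themselves.
3. Seed equal numbers of newly hatched larvae into replicate vials of one food batch, since crowding and diet alter growth.
4. Collect at wandering and sort by sex. Females are heavier, and a gene may matter in only one sex.
5. Rinse, blot and weigh the larvae, as adhering food and water inflate the reading. Compare vial means with both controls.
6. Repeat with an independent hairpin and confirm target loss, to guard against off-target effects.
7. Report a reproducible deficit as a requirement in the GABAergic neurons labelled by this stock. Cite the staining record, because it justifies that wording for this particular line.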